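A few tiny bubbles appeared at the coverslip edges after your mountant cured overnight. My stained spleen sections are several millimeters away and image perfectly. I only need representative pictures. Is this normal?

Yes, this is normal. Hard-setting mountants shrink slightly as they cure, which can draw a little air in at the coverslip edges. Bubbles several millimeters from your sections won't affect the staining or the images, so go ahead and take your pictures without remounting.

If you want to keep the slides, seal the edges with clear nail polish or coverslip sealant to stop air creeping inward, and store them flat in the dark. Let the sealant dry fully before it goes near an objective. Next time, a slightly larger drop of mountant will usually reduce the edge bubbles.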